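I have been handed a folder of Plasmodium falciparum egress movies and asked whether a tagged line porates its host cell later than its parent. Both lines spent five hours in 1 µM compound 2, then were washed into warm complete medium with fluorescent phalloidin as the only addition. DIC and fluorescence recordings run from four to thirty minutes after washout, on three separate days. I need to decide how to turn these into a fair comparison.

Times from washout reflect the normal egress schedule only if nothing in the imaging medium slows it. My concern would be E64, often added to keep porated cells intact. Besides blocking host rupture, it can roughly double the time to vacuole rupture and poration, and may hide differences between lines. Results vary between labs, so anyone using it should check against an untreated arm.

These cells received only phalloidin, and their compound 2 holds matched. I can therefore score the movies as they stand.

For each schizont, I will record phalloidin entry and host rupture, counting from washout. Poration normally leads rupture by seconds, so where the frames miss it, I will report rupture time as its upper bound. Cells already ruptured in the first frame stay in, marked as at or before four minutes, because dropping them would make a fast line look slower. I will also report the fraction that never ruptures.

Then I will compare the two distributions within each day and see whether any shift repeats across all three.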